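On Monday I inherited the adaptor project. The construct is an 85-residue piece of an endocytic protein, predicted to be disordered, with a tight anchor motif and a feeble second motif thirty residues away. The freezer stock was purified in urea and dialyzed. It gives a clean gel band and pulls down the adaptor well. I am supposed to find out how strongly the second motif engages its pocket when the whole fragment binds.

A quick measurement on this stock could label the second motif nearly useless when the preparation is at fault. Urea may have erased local structure that aligns the motifs, and dialysis need not restore it. The anchor alone could explain that pull-down.

So I will first make a native batch, using cold lysozyme lysis and no denaturant or heating at any stage. I need a second-motif deletion and a dead-anchor mutant made identically.

I also need two readouts: overall affinity without washes, and competition polarization with a probe for the second pocket. After measuring the probe's Kd on this adaptor batch, I can turn bound probe B into free adaptor, R = Kd × B/(L − B). Bound fragment is X = P − B − R, giving Kc = R × (C − X)/X, where P, L and C are total adaptor, probe and fragment.

Cooperation should put Kc near the overall dissociation constant and make the deletion bind more weakly. The precedent is only one protein pair, so I will test the old stock alongside, after checking its mass for clipping.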